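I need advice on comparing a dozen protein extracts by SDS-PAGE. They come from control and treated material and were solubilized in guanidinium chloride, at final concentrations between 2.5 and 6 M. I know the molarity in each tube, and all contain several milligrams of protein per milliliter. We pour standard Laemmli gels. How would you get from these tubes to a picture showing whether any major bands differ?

You can load these without removing the denaturant, provided you match the salt and pause once during the run. Simply running them as they are invites distorted lanes, because guanidinium interferes with stacking and precipitates SDS. Expect cloudy wells even when all is going properly. Enough protein can still get into the gel to show a pattern.

1. Set every tube to about 3 M guanidinium, so adjacent lanes migrate similarly. With starting volume V and molarity C, add V(C/3 − 1) of water to the stronger ones or V(3 − C)/5 of 8 M stock to the weaker ones. Thus 20 µL at 6 M needs 20 µL of water, while 20 µL at 2.5 M needs 2 µL of stock. Allow for these additions when equalizing protein.
2. Add 5 µL of 5× Laemmli buffer per 20 µL of adjusted sample. Boil and load without delay.
3. Begin at 80 V and watch for two signs: precipitate must have developed in the wells, and the blue front must have moved into the stacking gel. This timing matters because flushing too soon can carry off your protein.
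4. Shut off the supply, pipette running buffer through the wells to clear them, and replace the buffer in the gel compartment. This takes away both the solid and the extra salt.
5. Resume your normal settings, then stain with Coomassie or silver.

A good gel has uniform lanes with distinct large and small proteins. If yours are warped, verify the molarities and load less volume. If they are pale, confirm the protein input and delay the flush slightly. Use ethanol precipitation if neither helps or a sample proves too dilute.

The evidence is narrow and recovery is unknown. Include a familiar protein mixture with and without guanidinium, several lanes apart, to detect losses or altered mobility. Higher molarities, other gel chemistries, and absolute quantification each need their own validation.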